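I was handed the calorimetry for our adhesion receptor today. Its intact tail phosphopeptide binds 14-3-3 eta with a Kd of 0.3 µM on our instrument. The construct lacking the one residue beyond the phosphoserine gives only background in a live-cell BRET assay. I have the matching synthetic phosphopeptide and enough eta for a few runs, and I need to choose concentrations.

I shouldn't plan for a nonbinder. BRET needs the cell to phosphorylate the tail, and this deletion can impair that too, whereas my peptide arrives fully phosphorylated. Scaling the parent's Kd by 3 to 25 gives roughly 1 to 8 µM, possibly tighter than some functional native tails. That factor has little evidence behind it, so I'll pilot 50 µM eta with 500 µM peptide in the syringe, then adjust. Before explaining the BRET result, I'll measure each construct's phosphorylation in cells on a phosphate-affinity gel.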